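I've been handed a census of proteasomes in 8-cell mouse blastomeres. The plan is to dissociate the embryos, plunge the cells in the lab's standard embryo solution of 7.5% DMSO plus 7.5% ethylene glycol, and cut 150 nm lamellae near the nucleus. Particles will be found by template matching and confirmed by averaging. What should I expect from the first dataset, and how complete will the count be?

Tracing where each number came from, I see that the concentrations belong to the object we start with, although we freeze only a piece of it. A preventive treatment tuned to the more demanding case will normally still work on the lesser one. That very success discourages adjustment, even when the treatment is eroding the signal.

I therefore expect beautiful ice, which will tell me nothing about whether I've used too much. A solution that protects an 80 µm embryo is about three times stronger than a 35 µm cell requires, and cryoprotectant reduces the difference between protein and background. Template matching relies on that difference. I suspect that marginal particles would fall below my cutoff and the rest would align less well, so I'd underestimate the count. For proteasomes that is an inference, and I don't know the size of the loss. Comparing doses at equal thickness and defocus should reveal it.

The starting point, at least, is known: these blastomeres vitrify reliably at 2.33% of each and incompletely at 1.75%. I'll use two 3-minute baths in KSOM, at 1.75% and then 2.33% of each, and place the cells apart in 2–3 µL for plunging. A pilot with final doses above and below will locate our freezer's threshold, and the census will use the lowest reliable one.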